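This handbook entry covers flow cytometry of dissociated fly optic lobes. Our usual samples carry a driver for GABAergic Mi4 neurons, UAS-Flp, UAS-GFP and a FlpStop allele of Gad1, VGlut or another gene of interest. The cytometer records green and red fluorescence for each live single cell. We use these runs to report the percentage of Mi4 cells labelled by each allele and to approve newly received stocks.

1. **Check each host gene's expression in Mi4.** Use transmitter identity, transcript data or staining. The cassette's UAS does not guarantee a signal, because the reporter can stay dark despite GAL4 and Flp, apparently where the surrounding locus is silent. Collecting more events cannot correct this.

2. **Record a prediction for every allele before the run.** Expect Gad1 to label most Mi4 cells and VGlut few or none. Look up receptor genes individually, since the transmitter a cell releases does not tell you which ones it receives.

3. **Set up a broad-driver cross for every allele expected or found to be dark.** Keep nSyb-GAL4 and UAS-Flp on hand. This gives the insertion a chance to report in other neurons. Expect only a subset to be red, and image an intact brain to see the pattern.

4. **Include an allele known to label Mi4 in each session.** It tests the driver, Flp and detection together.

5. **Gate on live, single, GFP-positive cells.** Set the red threshold with a GFP-only sample. For each preparation, divide double-positive events by all GFP-positive events. Report a lower bound on inversion, because inverted cells may be dark.

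6. **Read both controls before rejecting a stock.** If both label, an empty red gate is a valid zero for that locus in Mi4. If the broad-driver cross is also dark, investigate the stock or cross. If the known allele fails, investigate the driver, Flp or detection.

7. **Sort green, non-red cells for orientation-specific PCR when inversion itself matters.** Fluorescence cannot distinguish a repressed reporter from an uninverted cassette.

8. **Treat predictions as provisional.** Silencing is a hypothesis based on very few pairings, so rely on the controls for each new one. Some unexpressed genes may still allow labelling, and red events therefore do not prove host-gene expression.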